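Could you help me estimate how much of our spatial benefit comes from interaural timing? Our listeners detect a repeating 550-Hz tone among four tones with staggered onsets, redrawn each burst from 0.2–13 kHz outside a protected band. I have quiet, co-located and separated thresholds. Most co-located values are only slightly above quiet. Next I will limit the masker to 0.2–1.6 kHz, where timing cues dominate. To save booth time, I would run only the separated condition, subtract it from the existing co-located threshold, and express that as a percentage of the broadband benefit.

You need a new co-located baseline for the low-pass masker. Confining those tones to three octaves around the signal can make it much harder to pick out, raising the baseline by roughly 20 dB where density suggests only a few. Your subtraction could therefore hide a large benefit.

1. Interleave both ranges at both positions in the same listeners.
2. Estimate the new baseline beforehand using four tones within a third of an octave of 550 Hz, with unchanged level and timing. Start the staircases comfortably above that threshold. This also checks the 20-dB figure, which has limited support.
3. Calculate release as co-located minus separated threshold within each range.
4. Plot everyone's thresholds relative to quiet. Most of your listeners have almost no broadband masking for separation to remove.

Please drop the percentage. Its denominator is limited by that floor, so low-pass release could be several times broadband release without timing cues having become any more effective. Report both releases in decibels beside their baselines, bearing in mind that stronger masking does not guarantee a benefit.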